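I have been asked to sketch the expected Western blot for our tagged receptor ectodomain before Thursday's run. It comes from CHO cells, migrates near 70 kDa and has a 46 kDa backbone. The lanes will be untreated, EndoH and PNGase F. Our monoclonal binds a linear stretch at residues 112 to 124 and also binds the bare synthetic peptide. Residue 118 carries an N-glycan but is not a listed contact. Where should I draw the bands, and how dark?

A band appears only if the antibody recognizes what the enzyme leaves behind. PNGase F will turn asparagine 118 into aspartate, putting a negative charge inside the epitope, which the bare peptide never tested. I'll therefore draw a dashed outline at 46 kDa, labelled "present but possibly undetected", where I might have drawn my darkest band. EndoH preserves the asparagine, so that lane may stay visible. Evidence for this risk is slim, so I'll check the same digests with Coomassie and a tag blot. If both show protein, a blank means lost recognition.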